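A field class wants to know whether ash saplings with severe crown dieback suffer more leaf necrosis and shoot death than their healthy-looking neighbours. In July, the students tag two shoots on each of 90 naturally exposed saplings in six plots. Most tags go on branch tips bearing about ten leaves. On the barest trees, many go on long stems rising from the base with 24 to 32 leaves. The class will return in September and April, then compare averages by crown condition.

**Question 1. Why could those averages mislead?**

The leafy basal stems are vigorous collar sprouts. Although they grow on susceptible trees, near infected litter and with many leaves to infect, such shoots can show much less necrosis and next-spring mortality than ordinary shoots. Here they are concentrated on the sickest saplings, which could therefore look healthiest.

With a sprout share f, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality. If three quarters of a group's tags are on sprouts that survive, its mortality appears to be a quarter of the ordinary rate.

**Question 2. How should the students collect their data?**

They should tag terminal shoots on two reachable branches per sapling, recording origin and crown dieback, and keep the sprouts as a separate class. Trees without living branches should still be reported.

In September, they count total leaves, necrotic leaves and leaf scars. In April, they score survival, entering shoots killed by girdling below the annual growth as missing because the infection may have entered elsewhere. If monitoring continues, ordinary branch shoots replace dead shoots and symptomatic saplings replace dead saplings. This prevents drift toward sprouts and tolerant trees.

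**Question 3. How should they analyse and interpret the scores?**

They first plot both outcomes against leaf count and origin within each plot and year. More than 20 leaves is a starting cutoff for separate analysis, and it needs checking because the supporting evidence is limited.

For ordinary shoots, they fit linked binomial models with tree and plot-by-year random effects. Logit necrosis probability depends on crown status and tree cover. Logit mortality probability depends on those variables plus necrosis probability and defoliation. They then refit with vigorous shoots included to see how much the answer shifts.

Among ordinary shoots, they should expect similar necrosis across crown groups but roughly fourfold odds of death on trees with dieback. This does not extend to sprouts. If all n sprouts survive, the upper 95% mortality limit is still about 3/n, or higher if they are clustered.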